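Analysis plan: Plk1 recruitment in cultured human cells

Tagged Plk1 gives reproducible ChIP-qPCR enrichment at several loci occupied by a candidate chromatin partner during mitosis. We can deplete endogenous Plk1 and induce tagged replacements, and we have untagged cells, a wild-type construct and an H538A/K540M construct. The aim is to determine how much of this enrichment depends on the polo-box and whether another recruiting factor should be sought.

We will first add a mutant that disrupts the peptide-binding cleft, including its conserved tryptophan, and test it beside H538A/K540M, which alters only the phosphate pincer. In yeast Cdc5, pincer mutations leave half or more of the signal at cohesin, whereas cleft mutations leave almost none. Whether this holds for our partner is unknown, and pincer mutations may suffice.

With endogenous Plk1 depleted and replacement levels matched, we will calculate (mutant − untagged)/(wild type − untagged) from ChIP/input. Only signal that survives cleft disruption will prompt a search for another recruitment route.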